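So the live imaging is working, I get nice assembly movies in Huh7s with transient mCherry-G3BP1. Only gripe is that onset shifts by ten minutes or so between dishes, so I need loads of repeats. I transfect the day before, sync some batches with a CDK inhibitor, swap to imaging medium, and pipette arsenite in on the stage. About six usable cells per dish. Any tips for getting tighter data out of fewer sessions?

I'd change the arsenite addition first. A small volume pipetted into a still dish mixes unevenly, which can easily shift onset by minutes. Add an equal volume of prewarmed 2× arsenite in imaging medium instead, and count from that moment. Give every dish the same 30 minutes to settle after the medium swap, and check the liquid temperature in a dummy dish.

Before collecting more, split your existing onset times by synchronization. Cell cycle state can matter, and CDK inhibitors that also hit CDK7 or CDK9, such as roscovitine or flavopiridol, suppress transcription and may impair granule assembly. Drop the sync unless you need it. Otherwise, use a selective inhibitor such as palbociclib, confirm arrest, and treat every batch identically.

Also plot onset against each cell's starting mCherry intensity, since more G3BP1 generally means earlier assembly. Set a fixed brightness window, exclude cells with granules before treatment, and keep the time since transfection constant.

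For more cells per session, use a chambered coverslip and image eight to ten positions every minute with autofocus, running controls alongside. Aligning traces to each cell's onset will tighten the growth curves, but report onset separately and treat sessions as your replicates. If the spread is still limiting, a stable pool sorted for low expression is worth the few weeks it takes.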